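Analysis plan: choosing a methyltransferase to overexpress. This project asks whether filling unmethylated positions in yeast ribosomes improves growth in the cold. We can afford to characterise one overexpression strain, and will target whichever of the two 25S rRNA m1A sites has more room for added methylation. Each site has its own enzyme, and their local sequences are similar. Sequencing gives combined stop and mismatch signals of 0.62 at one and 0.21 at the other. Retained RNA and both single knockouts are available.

Basis for the decision. The target will be chosen from independently measured occupancy. Treating 1 − signal as the unmethylated fraction would count every methylated molecule that reverse transcriptase copied correctly as an empty site. Such silent bypass can make occupancy look two or three times too low at one position while barely affecting another with similar flanks. We could therefore spend the budget overexpressing an enzyme whose site is already nearly full.

Sequencing analysis. Arrest, a, will be the share of reads covering the 3′ neighbour that terminate there. Mismatch, m, will be the share of reads covering the site that carry a wrong base. We will recompute s = a + (1 − a)m, using the relevant knockout to confirm m1A and correct for background. Provided stopped and read-through cDNAs are recovered equally, occupancy lies between s and 100%. No provisional target will be named from these bounds.

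Occupancy measurement. We will purify 25S rRNA from the retained preparation and each knockout for nucleoside LC-MS with an isotope-labelled internal standard. Multiplying m1A/A by the number of adenosines in 25S rRNA gives m1A per molecule. Because digestion erases position, each site will be measured in the strain lacking the other site's enzyme. The two values must sum to the wild-type total within roughly 10% error. Otherwise, we will measure isolated wild-type fragments. Synthetic oligonucleotide curves will not substitute, since their slopes may not transfer to native RNA.

Selection rule. We will choose the site with the larger value of 1 − occupancy. If the values agree within error, practical considerations will decide. If both sites are nearly full, we will not build the strain.

Follow-up and limits. Each site's detection probability, s divided by occupancy, will support semi-quantitative monitoring of that site under an unchanged protocol. Evidence for unequal detection is limited and offers no general correction, so any change of reverse transcriptase or conditions will require recalibration.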